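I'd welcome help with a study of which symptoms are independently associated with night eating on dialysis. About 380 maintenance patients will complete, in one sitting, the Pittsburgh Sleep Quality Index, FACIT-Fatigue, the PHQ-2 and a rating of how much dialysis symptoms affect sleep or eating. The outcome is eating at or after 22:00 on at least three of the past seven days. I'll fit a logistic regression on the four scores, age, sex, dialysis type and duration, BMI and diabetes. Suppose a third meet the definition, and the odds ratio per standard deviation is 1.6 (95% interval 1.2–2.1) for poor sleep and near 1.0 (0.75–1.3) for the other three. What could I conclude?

Logistic regression estimates each score's association with the others held fixed, so each is judged on the information it does not share with them. Sleep, fatigue, mood and symptom ratings overlap, and severe overlap could leave too little separate variation to estimate anything precisely. That would show up as wide intervals. With about 127 night eaters among 380 patients, an uncorrelated predictor would have a standard error of roughly 0.11 on the log odds scale. Your intervals imply about 0.14, which is only modest inflation, and you have enough events for ten or so terms.

You could therefore conclude that poor sleep is independently associated with night eating, with about 60% higher odds per standard deviation of the sleep score. Fatigue, depressive symptoms and the symptom rating show no additional association once sleep and the other covariates are included. Their intervals allow about 25% lower to 30% higher odds, which excludes associations as large as the sleep estimate. A single sitting leaves open whether poor sleep prompts the eating or follows from it.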